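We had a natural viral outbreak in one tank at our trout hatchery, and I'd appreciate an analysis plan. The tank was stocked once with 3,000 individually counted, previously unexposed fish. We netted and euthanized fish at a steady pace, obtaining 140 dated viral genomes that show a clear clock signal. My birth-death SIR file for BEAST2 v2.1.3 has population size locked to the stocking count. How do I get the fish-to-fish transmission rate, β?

You can get it from the standard fit, because you have locked population size N to a real count.

The case to worry about is an unknown N estimated together with β. Many combinations produce the same early growth, and that release's default priors have been associated with N landing about five times too high and β about ten times too low, although removal and sampling estimates hold up. In that case, approximate Bayesian computation with a tree-shape kernel separates N and β better, at some cost in accuracy for the other rates. Your stocking count leaves no room for that exchange, so you can skip the extra pipeline.

Begin by checking the alignment for poor reads and expressing all collection dates in one time unit. Select your substitution and clock models, and make sure the rate priors make sense in that unit. Restrict the outbreak's origin to the period after stocking.

Next, start two or more chains with separate seeds, estimating transmission, removal and sampling. Trim the burn-in and extend the runs until they agree and the effective sample sizes pass roughly 200. The population column in the log should stay constant throughout.

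Then merge the chains. Where the output gives a reproduction number instead of β, multiply it by the total rate of becoming uninfectious and divide by the initial number of susceptible fish, essentially 3,000. Repeat that for each posterior sample and quote the median with its 95% credible interval.

In your methods, explain that a single tank, steady netting and euthanasia support the assumptions of uniform mixing, constant sampling and no onward spread from sampled fish. Note that tree branchings are taken as transmission times.

Lastly, accuracy has not been widely established and reports conflict, so simulate sequences from a tank like yours and check that your file returns the β you put in.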